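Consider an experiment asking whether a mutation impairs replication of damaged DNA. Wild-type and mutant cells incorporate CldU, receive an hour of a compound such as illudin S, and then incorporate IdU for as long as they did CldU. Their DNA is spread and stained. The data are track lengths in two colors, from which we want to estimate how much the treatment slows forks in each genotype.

Length equals speed times pulse duration. With equal pulses, median IdU divided by median CldU therefore estimates v(t)/v₀, the speed at time t after washout relative to undamaged speed. Slowing requires lesions, and a compound needing activation presumably creates them gradually. At t = 0, both genotypes can thus give nearly one.

It follows that CldU belongs before treatment and IdU after about three drug-free hours. The tracks separate, but population medians require no contiguity. Since that interval is provisional, check zero, one and three hours with a known deficient line.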